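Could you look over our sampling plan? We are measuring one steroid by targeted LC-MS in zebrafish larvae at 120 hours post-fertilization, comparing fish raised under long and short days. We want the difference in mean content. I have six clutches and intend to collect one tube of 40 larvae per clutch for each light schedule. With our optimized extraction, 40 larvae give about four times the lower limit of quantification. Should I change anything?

Keep your pools of 40. Combining larvae becomes a poor bargain in untargeted profiling on a sensitive Q-TOF, where one animal can supply as many filtered features as ten, and mixing blurs the differences between normal and malformed fish. Your signal level rules out that option. One larva would give about a tenth of the quantification limit, so the extra tissue is needed, and a pool suits a question about mean content.

Split each clutch between the schedules and collect 40 larvae at random for each tube, at a matched time of day. Handle all tubes alike, freeze them promptly, and add your internal standard before extraction. Run them in random order with blanks and calibrators. Divide each amount by 40 and compare schedules within clutches, which gives you six pairs.

Laboratories report mixed results on how much tissue is enough, so check that your lowest pools remain quantifiable and that a spiked extract shows acceptable recovery. If both hold, complete the experiment as planned.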